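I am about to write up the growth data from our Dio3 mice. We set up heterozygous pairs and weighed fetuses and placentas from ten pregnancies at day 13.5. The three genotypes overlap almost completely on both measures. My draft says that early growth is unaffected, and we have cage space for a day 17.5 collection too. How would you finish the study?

“Unaffected” could be wrong, because overlapping genotypes are also what you would see if entire litters were growing slowly. Dio3 regulates uterine and placental thyroid hormone, so wild-type siblings may share the phenotype.

At both ages, run fresh intercrosses beside wild-type × wild-type pairs from your colony, matched for age and parity. For each age, estimate null minus wild-type sibling, then wild-type sibling minus offspring of wild-type parents. Adjust for sex and litter size, with litter as a random effect. Report both differences and their sum, which measures the departure from normal growth.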